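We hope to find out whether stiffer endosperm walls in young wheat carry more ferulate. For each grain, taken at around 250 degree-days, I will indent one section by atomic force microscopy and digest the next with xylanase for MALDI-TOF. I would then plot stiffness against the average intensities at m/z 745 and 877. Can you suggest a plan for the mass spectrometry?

Add acetylxylan esterase to your xylanase, or you may be plotting stiffness against acetylation. Xylanase alone yields acetylated oligomers whose isotopes occupy both masses. With both enzymes, young grain of one cultivar, and possibly others, shows weak peaks attributed to feruloylated oligomers. Whether the esterase unmasks or creates them is unsettled, so compare both digests even at high resolution. On spare adjacent sections, titrate the esterase until no 42 Da ladders remain. If 745 and 877 still exceed noise, use their section averages from that digest for your plot.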